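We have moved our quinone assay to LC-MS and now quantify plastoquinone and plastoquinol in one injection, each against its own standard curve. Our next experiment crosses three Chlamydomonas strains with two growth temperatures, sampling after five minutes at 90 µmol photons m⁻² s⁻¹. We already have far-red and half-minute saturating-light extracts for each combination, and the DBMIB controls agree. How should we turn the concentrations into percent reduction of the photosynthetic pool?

The customary calculation sets far-red to zero and saturating light to complete reduction, assuming stored plastoquinone stays out of the reaction. That can fail within five minutes, whichever detector you use. The brief exposure may reduce about half of the cell's plastoquinone, while your gentler, longer one could reduce nearer two-thirds. DBMIB agreement supports saturation of the fast pool alone.

First, calculate F = plastoquinol/(plastoquinone + plastoquinol) from your molar concentrations. Check a few extracts by fully reducing an aliquot with 5 mM NaBH₄, since the untreated-to-treated plastoquinol ratio should give the same F. Make F your primary result, and show both references and the light spectrum, intensity and duration.

Next, calculate 100 × (F − F_ox)/(F_red − F_ox) with each combination's own far-red and saturating values, propagating their errors. Present it as an index that can exceed 100%, since it does not literally measure the thylakoid pool.

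Finally, wherever samples pass the reference, measure several exposure times and total plastoquinone per cell. Exchange with stores is likely but not directly demonstrated, and its extent may differ among your strains.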